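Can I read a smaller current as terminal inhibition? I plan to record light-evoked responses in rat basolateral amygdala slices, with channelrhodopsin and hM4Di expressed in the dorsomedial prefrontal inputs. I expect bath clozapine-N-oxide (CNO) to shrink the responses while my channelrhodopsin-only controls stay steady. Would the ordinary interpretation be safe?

Rejecting that result because terminal chemogenetics can misbehave would confuse two receptors. The concern involves excitatory hM3Dq, where CNO can weaken rat ventromedial prefrontal inputs to the amygdala in slices. That outcome varies by lab, so hM3Dq users should check the direction against receptor-free controls.

You have hM4Di on dorsomedial terminals, which inhibits transmission as expected. Take a stable baseline, apply CNO, and compare 100 × (CNO − baseline)/baseline between your groups. Report a drop confined to the hM4Di slices as terminal inhibition.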